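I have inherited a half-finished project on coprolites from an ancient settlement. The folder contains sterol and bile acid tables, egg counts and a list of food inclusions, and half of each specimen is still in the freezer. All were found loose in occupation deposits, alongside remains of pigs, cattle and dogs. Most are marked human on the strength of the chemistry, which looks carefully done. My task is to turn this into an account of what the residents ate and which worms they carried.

Everything I write will depend on the column marked human, and with dogs about I have to treat it as provisional. Good human lipid profiles can occur in specimens whose host DNA is overwhelmingly dog. If I count those, I may give the residents a scavenger's appetite for offal, and its infections as well. Too little is known to apply an error rate, or even to be certain that the lipids are at fault, so each specimen needs its own DNA check.

It would be cheaper to test only those with bone fragments or capillariid eggs. They can go first, but stopping there would leave the rest depending on the very evidence I doubt.

At the bench, I will take about 0.25 g from the middle of each frozen half, bead beat it for 15 minutes and leave it overnight in proteinase K at 35°C. To clear inhibitors, I will spin it in binding buffer at 4°C for 6–24 hours, until the liquid is clear, and then purify on silica. Blanks and surrounding sediment get the same treatment. Each library gets roughly 2–4 million shotgun reads.

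At the computer, I will deduplicate reads of 24 bases and up, then assign them by lowest common ancestor using a broad database with dog, human and livestock in it. My table will show dog reads as D, human reads as H, and D/(D+H). Lacking a validated boundary, I will compare these with the controls and with firmly attributed coprolites. For both species I want to see short fragments and terminal C-to-T damage. Eaten dog and later contamination also need considering, and the gut microbes may help there.

Agreement between lipids and authenticated DNA earns an attribution. Mostly dog DNA means that I report a conflict, label the specimen possibly canine and remove it from the human totals. Unusable DNA means "human-like lipid profile, producer unconfirmed." The egg counts stand regardless, because sequencing this shallow can easily miss worms.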